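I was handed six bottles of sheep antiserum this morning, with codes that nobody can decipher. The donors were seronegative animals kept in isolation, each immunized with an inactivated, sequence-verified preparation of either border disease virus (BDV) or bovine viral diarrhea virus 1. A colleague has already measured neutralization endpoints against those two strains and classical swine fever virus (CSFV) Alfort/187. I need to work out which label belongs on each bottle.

Could a BDV win mislead me? With field sera it could, because antibodies to a CSFV-related ovine pestivirus may barely recognize genotype 1 Alfort/187, and I would need genotype 2 CSFV to reveal them. But these donors met only one of two known antigens, and both are on the panel. No better match is missing.

The existing measurements will do. For each bottle, I will divide the highest titer by the next highest and label it for the leading virus if the ratio reaches four. Anything closer stays unassigned.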